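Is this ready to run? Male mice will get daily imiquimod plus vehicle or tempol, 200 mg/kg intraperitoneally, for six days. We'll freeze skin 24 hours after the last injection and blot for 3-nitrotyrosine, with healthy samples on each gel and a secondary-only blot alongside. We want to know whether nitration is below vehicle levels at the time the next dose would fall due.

Immunoglobulin in inflamed mouse skin can give misleading bands, but your secondary-only blot will reveal those.

You are also sampling once, long after dosing, which lets a short-lived response disappear unrecorded. That misleads whenever the late sample is taken to represent the preceding hours. Tempol lowers skin 3-nitrotyrosine within 30 minutes, and the signal returns to diseased levels by the next day even if pathology improves. Someone asking whether the drug acts at all therefore needs the 30-minute sample.

You, though, are asking about the end of the dosing interval. A rebound may well occur, and it would be part of the state that you want to measure. No earlier dip could change your answer.

Run it as written. Collect at 24 hours, compare whole-lane signals relative to a loading control, and report whether any suppression remains at that time.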